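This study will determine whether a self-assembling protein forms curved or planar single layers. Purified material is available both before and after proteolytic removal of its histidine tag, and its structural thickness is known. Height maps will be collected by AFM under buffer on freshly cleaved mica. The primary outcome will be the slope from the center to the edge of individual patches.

The conventional choice is cleaved protein, with magnesium and higher loading if it fails to adsorb, but direct adhesion can then hide curvature. Our primary analysis will instead use tagged protein, deposited at 50–100 ng and pH 6.5 without divalent cations, so that charged histidines can tether sheets loosely.

For isolated patches, we will calculate arctan(rim rise / horizontal distance). Flat untagged sheets will not count as evidence of intrinsic flatness. Because support for tethering is limited to one protein family, we will check that layer height modestly exceeds structural thickness and restrict our conclusions to shape on mica.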